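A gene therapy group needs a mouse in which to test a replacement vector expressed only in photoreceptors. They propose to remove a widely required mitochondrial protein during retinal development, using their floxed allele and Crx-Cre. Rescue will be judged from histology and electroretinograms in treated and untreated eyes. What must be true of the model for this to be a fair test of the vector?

Begin with what a treated eye reports. Its remaining damage includes whatever the vector failed to correct in photoreceptors and whatever arose from deletion in other cells. Judging the vector requires minimizing that second contribution.

Hence Cre should spare the pigment epithelium, where this vector restores nothing. Of the two lines called Crx-Cre, the 12-kb version recombines there, while the 219-kb BAC version does not detectably do so. Ordering by promoter name could thus make a good vector look poor.

The lines are known to diverge when HSP90β is deleted in mice without HSP90α. The shorter construct gives undersized animals with retinal whorls. The BAC gives normally growing animals with early layers preserved but most outer segments unformed. A mitochondrial gene need not behave alike, yet the epithelium probably depends on it.

Rescue also presupposes real protein loss and surviving cells. Because inner retinal protein can mask loss in lysates, and late samples confuse malformation with degeneration, both need checking on early stained sections. Establish the model on confirmed BAC-Crx-Cre, and complete that staining before testing the vector.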